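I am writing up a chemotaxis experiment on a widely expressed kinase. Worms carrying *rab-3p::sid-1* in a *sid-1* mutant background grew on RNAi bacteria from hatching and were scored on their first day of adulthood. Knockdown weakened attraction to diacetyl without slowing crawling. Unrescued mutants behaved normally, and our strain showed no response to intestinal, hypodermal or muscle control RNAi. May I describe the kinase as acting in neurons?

Yes. This kind of strain becomes ambiguous in aging experiments, because *rab-3* transgenes can begin expressing in the intestine around adult day 5, so a lifespan change could come from either tissue. You finished scoring on day 1, before that onset, and your controls support specificity over the period you used. Expression arising later cannot alter behavior already measured.

Compare chemotaxis indices between kinase RNAi and empty vector, treating independent experiments as replicates and showing the unrescued mutants alongside. Then report that the kinase is needed in neurons for normal diacetyl attraction.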